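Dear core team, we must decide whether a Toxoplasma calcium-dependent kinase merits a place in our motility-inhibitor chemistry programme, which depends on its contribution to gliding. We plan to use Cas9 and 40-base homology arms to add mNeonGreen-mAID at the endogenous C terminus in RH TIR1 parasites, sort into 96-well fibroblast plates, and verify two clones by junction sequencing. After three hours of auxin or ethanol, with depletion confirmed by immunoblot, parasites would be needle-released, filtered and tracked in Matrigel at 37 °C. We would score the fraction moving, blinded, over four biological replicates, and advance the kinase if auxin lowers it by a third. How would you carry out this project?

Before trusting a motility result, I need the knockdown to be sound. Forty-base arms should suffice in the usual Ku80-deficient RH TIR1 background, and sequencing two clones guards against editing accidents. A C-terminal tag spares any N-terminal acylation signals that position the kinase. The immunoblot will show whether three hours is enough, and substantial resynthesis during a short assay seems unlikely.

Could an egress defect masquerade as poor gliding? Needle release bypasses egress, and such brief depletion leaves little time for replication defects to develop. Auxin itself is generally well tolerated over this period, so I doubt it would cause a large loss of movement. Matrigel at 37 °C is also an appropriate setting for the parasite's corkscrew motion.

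Does the ethanol arm have a normally working kinase, though? It carries a whole fluorescent protein plus a degron beside the calcium-binding domain that controls activation. If that fusion is partly defective and gliding needs high activity, the control is already a knockdown. Some parasites would still move, but auxin might lower that fraction no further. Both clones would agree, the sequencing and blot would look perfect, and you would discard a useful kinase. I cannot say that this tag will do harm, but you never need to image the kinase, so the risk buys little.

I would make two changes. First, tag with only mAID and an HA epitope, sorting on transient fluorescent Cas9 and blotting for HA. Second, since even small tags can interfere, run the untagged TIR1 parent with and without auxin in the same Matrigel assay across all four replicates. Apply the one-third rule if the uninduced clones glide like the parent and auxin leaves the parent unaffected. If the clones already glide poorly, relocate the tag before judging the kinase.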